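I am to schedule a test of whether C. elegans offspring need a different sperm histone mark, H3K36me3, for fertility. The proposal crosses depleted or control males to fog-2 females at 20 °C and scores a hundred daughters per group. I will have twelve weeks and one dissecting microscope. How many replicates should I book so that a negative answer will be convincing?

Every replicate would use the same otherwise healthy mothers at one comfortable temperature. If something matters only when a second pressure is present, repetition without that pressure just makes the underestimate more precise. Well-fed Syrian hamsters can sit in cold, short days for weeks without hibernating; food shortage brings the ability out much sooner.

My fog-2 cross could be the full food hopper. I might spend all twelve weeks counting fertile worms and wrongly dismiss the mark.

There is a close precedent. Sterility from sperm lacking H3K27me3 reportedly depends on mothers being both mes-3/+ and fem-2(ts), for unknown reasons and on limited evidence. That background may do nothing for my mark, but I cannot treat feminizing mutations as interchangeable.

So I will reserve the first block for the H3K27me3 cross as a positive control, with mothers feminized at 24 °C and offspring reared at 15 °C. Even its heterozygotes should be mostly sterile. Next I will pilot my males with both kinds of mother, varying offspring temperature separately. Only then will I book at least three independent experiments, attaching maternal genotype and temperatures to any negative conclusion.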